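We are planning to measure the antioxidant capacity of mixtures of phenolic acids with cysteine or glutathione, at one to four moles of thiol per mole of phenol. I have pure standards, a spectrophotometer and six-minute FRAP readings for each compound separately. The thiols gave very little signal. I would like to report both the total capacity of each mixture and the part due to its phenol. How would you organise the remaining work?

Use CUPRAC for the totals and mercury-masked FRAP for the phenols. A thiol that is nearly silent alone can roughly double a phenol's FRAP reading at a 2:1 ratio, with some pairs approaching fivefold. Budgeting one or two extra electrons per thiol tends to underestimate this bias, which is no evidence of biological synergy.

1. Run components separately and together at identical final concentrations. Calculate the percentage deviation as 100 × (mixture − sum)/sum. Only a few pairs are well characterised, so measure yours.
2. For totals, combine 1 mL each of 10 mM copper(II) chloride, 7.5 mM ethanolic neocuproine and 1 M ammonium acetate with 2 mL of diluted sample. Read at 450 nm after 30 minutes.
3. For phenols, add about 2.5 moles of mercury(II) acetate per mole of thiol before the FRAP reagent. Less than one equivalent masks incompletely, and more than 2.5 causes cloudiness. Both raise readings.
4. Require an unchanged blank and agreement within about 10% between masked mixture and lone phenol.

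Mercury is highly toxic and must go into hazardous waste.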